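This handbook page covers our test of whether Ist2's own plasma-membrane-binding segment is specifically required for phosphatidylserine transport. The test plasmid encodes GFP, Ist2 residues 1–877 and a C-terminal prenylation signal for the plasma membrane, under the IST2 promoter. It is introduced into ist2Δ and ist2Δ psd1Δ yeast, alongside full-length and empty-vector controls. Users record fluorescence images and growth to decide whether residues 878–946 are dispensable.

Deleting these residues causes trouble when it leaves the long disordered tail free. Ist2 then tends to mislocalize and apparently aggregate, so moving Osh6 to the general ER calls for another design, such as an untested binding-region graft. Here the prenyl group holds the far end of the tail. Use the plasmid as built.

1. Image it beside full-length Ist2 with a tricalbin marker. Overlapping peripheral patches identify contact sites. Results on anchor requirements are mixed between labs, so confirm the pattern in your strain.
2. Image tagged Osh6, including a binding-site mutant as a control, because some Osh6 is normally cytosolic.
3. Compare a phosphatidylserine reporter across the three plasmids, since correct position does not establish transport.
4. Spot the ist2Δ psd1Δ transformants with and without ethanolamine. Growth without it provides a separate test of function.
5. Read the comparison directly. If the test plasmid matches full-length Ist2, another anchor can replace residues 878–946 in these assays. The conclusion concerns the anchor's identity, because both proteins still tether.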